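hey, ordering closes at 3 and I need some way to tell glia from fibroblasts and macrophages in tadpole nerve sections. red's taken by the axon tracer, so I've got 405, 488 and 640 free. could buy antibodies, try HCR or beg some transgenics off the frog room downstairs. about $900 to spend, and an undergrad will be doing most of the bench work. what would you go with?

I'd go with HCR. Probes are designed from sequence, so you avoid gambling on mammalian antibodies working in frog, and an undergrad can run all three targets together in about three days.

1. Order sox10 for glia in 647, where autofluorescence is lowest, and col1a1 for fibroblasts in 488, as it is abundant enough to beat the background.
2. Order mpeg1 for macrophages, also in 647, and run it on adjacent sections with col1a1. That leaves 405 for DAPI, which you need to assign signal to cells, and which is a poor channel for HCR anyway.
3. Put sox10 and mpeg1 on different initiators if you can afford a third amplifier, so you can combine them later. Otherwise, share one and buy just two amplifiers, plus buffers. Get the price now, as $900 may be tight. Oligo pools, such as IDT oPools, are cheaper if you can design them before 3.

Specify laevis or tropicalis when ordering. Start with 12 to 16 µm cryosections on charged slides, hybridise overnight at 37 °C and amplify overnight at room temperature. Include a slide without probes, and test one traced sample first, since the tracer needs to be fixable and DiI survives alcohol and detergent poorly.

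Do ask downstairs today as well. If they have mpeg1:GFP tadpoles at the right stage, those plus sox10 HCR put macrophages and glia in the same section and save you a probe set. Antibodies are the better buy only if they are known to work in your species.

If yours is the laevis olfactory nerve, add the inexpensive vimentin antibody 14h7 from DSHB. There, sox10-GFP can label just a few round surface cells and miss the elongated glia wrapping the axon bundles. This may not hold everywhere, so check any borrowed sox10 line, and your sox10 probe, against vimentin. Go by shape and position too, since vimentin alone won't separate these cell types.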